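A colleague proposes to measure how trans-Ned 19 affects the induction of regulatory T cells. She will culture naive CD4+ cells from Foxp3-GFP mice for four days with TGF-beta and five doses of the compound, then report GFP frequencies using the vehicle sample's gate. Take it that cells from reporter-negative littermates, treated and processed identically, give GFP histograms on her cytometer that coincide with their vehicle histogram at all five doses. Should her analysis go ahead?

The point to examine in a plan like this is whether treatment moves the negative cells. Trans-Ned 19 can make mouse CD4+ T cells brighter in the GFP channel, and leaving the UV laser off does not prevent it. When that happens under a fixed gate, cells just below the line cross it, and here they would be mistaken for newly induced regulatory cells. In that event I would suggest, as one way of coping, a separate cutoff for each dose, drawn on littermate cells exposed to the same concentration.

Her littermate cells settle the matter. They carry no reporter, go through the same culture and processing, and are read on the same instrument, yet their histograms coincide with vehicle across the whole dose range. Background is therefore not carrying extra cells over the line in her setup. Five cutoffs drawn on those histograms would land in essentially the same place, differing only by sampling noise.

I recommend that she proceed with the single vehicle gate and read differences between doses as differences in reporter frequency.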